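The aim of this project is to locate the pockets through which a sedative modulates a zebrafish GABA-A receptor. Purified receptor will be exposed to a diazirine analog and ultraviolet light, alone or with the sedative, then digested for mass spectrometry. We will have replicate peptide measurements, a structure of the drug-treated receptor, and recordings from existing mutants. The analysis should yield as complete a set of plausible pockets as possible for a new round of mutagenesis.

The customary analysis accepts only adducts that excess parent drug suppresses, and this can throw away a useful lead. In detergent-solubilized HCN1, propofol does not clearly protect helix S6 from AziPm, although structural and mutational evidence puts a probable propofol site beside the adduct. The probe might bind more tightly, share the pocket, or just stick nearby. That is one site with one probe and drug, so we will treat it as a possibility to check in our receptor.

1. We will list every reproducible adduct and mark regions with poor peptide coverage as untested.
2. We will titrate the probe, starting from the AziPm series of 3, 10, 30 and 100 μM and adjusting for potency and solubility. We will compare how each peptide's labeled fraction changes with concentration, rather than absolute efficiencies. Poorly ionizing peptides may give no usable curve.
3. We will test protection against matched vehicle, starting from 10 μM probe and 1 mM parent if solubility permits.
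4. Sites that label at low concentration, plateau and are protected will be pursued first. Any whose domain can be deleted without losing the drug response will move down.
5. Unprotected sites still measurable at 3 μM probe will be retested there in replicate, with the same parent concentration or vehicle. We will not add more parent, which could lower labeling nonspecifically. If a known protected peptide shows no protection, we will fix the assay.
6. A decrease beyond replicate scatter will raise a site's priority. Persistent labeling cannot distinguish the three explanations above and will not remove a site.

The last step matters most, although it is not proven to select better targets than a strict filter. We will report every remaining adduct as an unresolved candidate and inspect its surroundings, including one to two helical turns away. Where the structure or mutant recordings independently support a pocket, we will advance it to mutagenesis.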